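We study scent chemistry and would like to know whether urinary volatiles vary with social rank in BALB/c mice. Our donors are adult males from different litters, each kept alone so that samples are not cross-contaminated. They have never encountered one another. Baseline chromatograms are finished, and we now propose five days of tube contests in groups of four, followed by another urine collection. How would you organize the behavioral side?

Put the donors through reciprocal home-cage intrusions before ranking them. Tube meetings alone are unlikely to stabilize strangers in five days, apparently because they involve so little territorial interaction.

Form groups within about two grams and two weeks of age, after five to seven days alone. Over roughly six days, let each pair meet once in either male's cage and once in the other's, for 30 to 60 minutes under dim red light. Otherwise keep them apart. Record each male's fraction of the pair's time spent fleeing, avoiding, curling up or fending upright. Look to greater relative defensiveness, rather than aggression or size, to forecast low rank.

Follow with at least a week of twice-daily tube round robins, reversing the second's order. Collect urine after four unchanged rankings, provided that rank stability and repeat wins exceed simulated chance.

BALB/c needs its own validation, since this advice derives from one laboratory's C57BL/6J males and outcomes elsewhere vary. Pilot it beside time-matched tube-only groups and compare reversal rates.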